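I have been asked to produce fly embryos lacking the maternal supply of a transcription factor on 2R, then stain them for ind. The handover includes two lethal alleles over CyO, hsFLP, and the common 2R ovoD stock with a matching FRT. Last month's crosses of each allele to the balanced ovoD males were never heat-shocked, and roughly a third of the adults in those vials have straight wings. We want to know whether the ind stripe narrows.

The standard route is ovoD selection, whose weakness is that the mutation must be viable over the ovoD chromosome. That fails for grainyhead, probably because the common 2R insertion disrupts grh. In that case the mothers never appear, and one has to make clones over FRT GFP and pick out dark embryos.

My gene is on the same arm, but the old vials settle the question. CyO homozygotes die, so a viable combination should make up a third of the adults. That is what both alleles give. I have no reason to take on hand-sorting.

I will cross hsFLP; FRT mutant/CyO virgins to the ovoD males and heat-shock the larvae at 37°C for an hour or two on two successive days. Then I will mate the non-Curly virgin daughters and collect their embryos in bulk. Germ cells retaining ovoD cannot complete oogenesis, so the eggs should come from mutant clones. Unshocked sisters will serve as my sterility control. Finally, I will compare ind widths for both alleles against closely staged controls.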